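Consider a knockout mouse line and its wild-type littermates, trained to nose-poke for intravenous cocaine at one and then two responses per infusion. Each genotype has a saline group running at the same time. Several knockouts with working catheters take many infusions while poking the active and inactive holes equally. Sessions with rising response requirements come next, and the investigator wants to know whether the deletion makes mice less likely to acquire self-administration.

Indiscriminate poking can earn ample drug while the response requirement is low.

**Should these knockouts continue?** Yes. They may discriminate when cocaine costs more, so removing them could exaggerate the genotype difference.

**How much intake justifies continuing?** It must exceed the upper 95% confidence limit of their genotype's saline mean for the same sessions.

**When do they count as acquirers?** They qualify late if active pokes reach twice inactive pokes over a prespecified escalation window, even as intake falls. The evidence is slim and comes from rats, so report both early and final classifications.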